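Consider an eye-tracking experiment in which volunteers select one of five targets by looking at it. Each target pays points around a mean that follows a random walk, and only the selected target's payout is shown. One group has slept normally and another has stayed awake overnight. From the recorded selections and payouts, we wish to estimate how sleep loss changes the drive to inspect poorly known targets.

Noisy payouts around random walks suggest Kalman estimates μ_i. Knowledge goes stale while gaze goes elsewhere, so add φU_i, where U_i counts distinct other targets selected since i (0–4).

Suppose each selection also leaves a reward-independent urge to repeat, shrinking by a factor 1 − α per trial. With c_i(t) indicating selection, these urges sum to

H_i(t) = α Σ_{k≥1} (1 − α)^(k−1) c_i(t − k).

Equivalently, start at zero and update H_i ← H_i + α(c_i − H_i). Softmax choice then gives

P(i) ∝ exp[β(μ_i + φU_i + ρH_i)].

A previous-choice bonus retains only k = 1. The discarded tail tends to be large where U is small, so positive ρ biases φ downward. If sleep loss shrinks that tail, the bias eases and can offset a true fall in φ.

The tail depends on both ρ and α. Therefore estimate hierarchical group differences in ρ and logit α alongside β and φ.

The derivation does not establish the bias's size, so simulate groups differing only in ρ or α and refit. The count is also provisional, so cross-validate it against Kalman uncertainty.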